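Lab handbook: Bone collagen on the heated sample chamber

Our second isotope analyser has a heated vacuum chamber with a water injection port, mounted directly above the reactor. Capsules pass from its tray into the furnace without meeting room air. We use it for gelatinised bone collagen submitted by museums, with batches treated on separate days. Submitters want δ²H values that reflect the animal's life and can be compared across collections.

1. Set your expectation from matching methods. Online equilibration at 60°C for two hours exchanges about 6% of collagen hydrogen, or roughly 5–10%. The familiar 17–25% comes mostly from offline methods, where re-adsorbed vapour may inflate it. Even half that range is too high a target.

2. Select two waters about 1050‰ apart. So little hydrogen exchanges that even this gap separates aliquots by only about 60–65‰.

3. Weigh two 0.3–0.4 mg aliquots per sample into silver capsules. Include open keratin standards, caffeine and sealed reference waters in each run. Keratin tracks performance, caffeine should show no exchange, and the waters anchor the scale.

4. Flush the loaded chamber at 200 mL/min for at least 20 minutes, then evacuate it to remove room moisture.

5. Equilibrate each batch with one water at 60°C for two hours. Keep conditions identical between days, because the fraction depends on technique.

6. Remove residual vapour and analyse over chromium at 1100°C. Keep the chamber closed so that moisture cannot return.

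7. Calculate f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]. Record α, the fractionation factor between exchangeable hydrogen and water. Choosing 1.08 over 1 shifts f by only about half a percentage point.

8. Calculate δexchangeable = α(δwater + 1000) − 1000, then δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f). Use each sample's own f, because a borrowed 20% can shift results by tens of per mil.

9. Judge the run by its standards, aiming for precision near 2.5‰. A fraction of 5–6% needs no repair. Check vapour delivery if it approaches zero, and moisture or contamination if it is well above 11%.

10. Verify the expected range on this chamber with repeated collagen pairs, since findings differ among laboratories and no value is agreed. Before merging outside data, check how those samples were equilibrated and whether f was measured.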